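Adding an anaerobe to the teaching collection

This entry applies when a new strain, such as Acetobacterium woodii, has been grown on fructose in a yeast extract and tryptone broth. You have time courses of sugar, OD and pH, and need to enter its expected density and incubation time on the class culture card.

Cells lacking a trace metal can consume all their sugar while barely growing.

1. Plot the sugar consumption rate, because endpoints hide a plateau with sugar remaining.
2. If it plateaus, split one preculture with and without 20 µM iron(II) before blaming acid. Rich broth can lack iron, which roughly doubles batch time for Clostridium ljungdahlii in YTF.
3. Vary the dose, since strains and lots differ. If nothing changes, try other nutrients, then pH and products.
4. Complete the card once consumption accelerates until exhaustion, so that it describes the organism.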